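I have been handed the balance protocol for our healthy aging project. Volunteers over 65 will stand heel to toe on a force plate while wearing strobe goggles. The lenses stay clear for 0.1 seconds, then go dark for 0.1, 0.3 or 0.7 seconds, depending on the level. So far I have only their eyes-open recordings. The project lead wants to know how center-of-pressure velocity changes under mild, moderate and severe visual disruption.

Before I adopt those three labels, I should work out what the lenses do. The occluded fraction is dark time divided by cycle time, and the frequency is one over cycle time. That gives me 50% at 5 Hz, 75% at 2.5 Hz and 87.5% at 1.25 Hz. So each step hides more but also flickers more slowly. If quick flicker is itself unsettling, my "mild" level could be the hardest. A fitted slope would blur the two influences, so I will code the levels as categories.

What should I expect? Healthy young adults on one leg on firm ground tend to plateau by about half occlusion, and people with unstable ankles may even do worse with faster flicker. I cannot assume either pattern for older people standing heel to toe.

I therefore need a pilot with all three levels, eyes open and eyes closed, in counterbalanced order. I will inspect raw velocities, failed attempts and 100 × (condition − baseline) / baseline before ranking anything. If the levels do not separate, I will try flicker-free dimming.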